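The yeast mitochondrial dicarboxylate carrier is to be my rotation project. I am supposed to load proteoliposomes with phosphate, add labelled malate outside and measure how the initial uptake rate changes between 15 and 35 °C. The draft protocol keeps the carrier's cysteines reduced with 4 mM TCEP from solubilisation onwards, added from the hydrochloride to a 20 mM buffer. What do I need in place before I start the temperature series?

Malate has two carboxylates and TCEP has three, so I cannot assume that my reductant is a bystander. With the cysteine-free form of the bacterial dicarboxylate transporter VcINDY, succinate uptake into liposomes disappears at 5 mM TCEP. My carrier belongs to another family and need not behave alike, but if it does, I will be measuring an inhibited protein at every temperature.

I will begin by putting an electrode in the complete buffer, since the hydrochloride is acidic. Next I will divide the material at solubilisation. One half gets 4 mM neutralised TCEP at every stage, and the other gets none. Splitting only at the final assay would leave TCEP inside both sets of vesicles. I will equalise pH, sodium and potassium, counting the base used for neutralising, and measure initial malate uptake at one temperature against empty liposomes.

Two active samples with equal rates will clear the neutralised stock for use. A slower TCEP sample will send me to a lower dose or β-mercaptoethanol, tested the same way. I will run the whole temperature series in the buffer that passes.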